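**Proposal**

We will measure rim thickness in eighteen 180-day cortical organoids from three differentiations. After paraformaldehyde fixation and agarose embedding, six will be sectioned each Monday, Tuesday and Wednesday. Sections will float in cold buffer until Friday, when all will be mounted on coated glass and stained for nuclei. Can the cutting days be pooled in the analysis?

**Review**

Unequal waits before a common procedure caught my eye, since living samples keep adjusting to their surroundings. Wheat leaves predict winter survival better after weeks of natural frost than when newly hardened, possibly because their membranes change. Likewise, live organoid slices left floating for days can fail to attach to glass, perhaps through healing, so they need plating within hours.

Any such adjustment requires living cells, however, and yours are fixed before cutting. They cannot heal, and mounting asks no activity of them.

Keep the schedule, mount everything on Friday and pool the cutting days. Average sections within each organoid and account for differentiation as usual.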